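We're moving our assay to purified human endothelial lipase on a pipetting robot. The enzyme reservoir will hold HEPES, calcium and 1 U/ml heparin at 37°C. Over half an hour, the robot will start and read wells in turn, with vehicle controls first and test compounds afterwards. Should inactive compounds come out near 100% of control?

Your last wells get older material than your first. When a mixture is still changing, position in a queue becomes a variable. Chromatographers see this with a plasma cysteine adduct whose peak grows for hours after acidification, probably because its ring opens and labelling continues. Your drift is likely to run downward, making late compounds look like inhibitors.

Don't count on heparin as a preservative. In conditioned medium at 37°C, your dose reduces this enzyme's half-life from about 25 minutes to 15, by an unknown mechanism. If purified enzyme behaves similarly, the last wells could read only a quarter of control. Check with vehicle-only runs, with and without heparin, sampling at 0, 5, 10, 20 and 30 minutes. Chill the reservoir, and intersperse controls so that every compound has a baseline with equal heparin and equal time spent warm.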